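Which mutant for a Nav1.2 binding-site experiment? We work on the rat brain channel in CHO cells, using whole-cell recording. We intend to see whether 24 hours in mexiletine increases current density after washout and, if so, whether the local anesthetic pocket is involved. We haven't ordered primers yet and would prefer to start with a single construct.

Best answer: Notice that you would be choosing from literature on one effect in order to explain another. Drugs that act while a protein is travelling to the membrane may encounter a differently arranged pocket, in which the best-known contact counts for little.

For you, the tempting choice is F1764A, the classic acute-block mutant. If it kept the increase, you could wrongly write off the pocket.

In Nav1.5, the equivalent F1760A does keep mexiletine's enhancement, while Y1767A loses it, probably through loss of a contact used during trafficking. I would therefore start with your corresponding tyrosine mutant, Y1771A, treating the transfer between channels as a hypothesis. Establish a wild-type response first, trying 100 µM. Then divide each transfection between drug and vehicle, incubate for 24 hours, wash, and record at full availability. If the tyrosine is needed, the mutant's treated-to-vehicle ratio should be about one, and clearly below wild type's.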